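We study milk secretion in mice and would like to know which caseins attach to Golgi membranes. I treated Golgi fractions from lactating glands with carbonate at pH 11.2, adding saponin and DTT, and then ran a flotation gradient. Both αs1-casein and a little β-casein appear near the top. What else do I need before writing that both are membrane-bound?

You need a more complete extraction, because carbonate can leave luminal casein that floats with membranes despite those additives. Incubate fresh fractions for 30 minutes at 4°C with 0.1% saponin in a micelle-dissociating buffer (25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.3% Tween 20). Spin at 110,000 g for an hour, wash, and repeat the flotation. Count a floating casein as associated only if calnexin floats too and essentially all protein disulfide isomerase, a soluble luminal marker, is released. The evidence comes from qualitative rat blots, so these controls must validate the buffer in mice.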